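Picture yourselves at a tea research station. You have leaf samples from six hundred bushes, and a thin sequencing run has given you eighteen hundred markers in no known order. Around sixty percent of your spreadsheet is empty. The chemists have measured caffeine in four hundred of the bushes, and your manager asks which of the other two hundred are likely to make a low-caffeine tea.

Suppose you let a random forest guess each marker from the others, test it on calls you've covered up, and get a median R² of almost nothing. Would you go back to column averages?

Hold on, because your manager asked about caffeine. That prediction rests on who resembles whom across all eighteen hundred markers. Averages make every bush look ordinary. Feeble guesses, added together, may preserve family resemblance, although the explanation isn't settled. And forests tend to beat averages by most when gaps are plentiful, exactly when that R² looks dreadful.

So make two spreadsheets, one filled with averages and one by the forest. Use all six hundred bushes, keep caffeine out of the filling, and don't round. Run GBLUP on both with the very same cross-validation folds, several times over. Whichever gives predictions that correlate better with the held-out caffeine values wins. Look within each tea variety too, or you may only be telling varieties apart. Our experience here comes from cereals, so tea might gain nothing, and those folds are how you find out.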